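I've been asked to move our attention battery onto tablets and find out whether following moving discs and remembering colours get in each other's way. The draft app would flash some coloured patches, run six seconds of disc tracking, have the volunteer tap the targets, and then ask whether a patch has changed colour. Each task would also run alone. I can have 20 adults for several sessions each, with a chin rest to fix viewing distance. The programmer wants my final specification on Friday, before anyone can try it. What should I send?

I should specify that both tasks start together, both probes appear together, and only then does the app ask one randomly chosen question. Under those conditions both tasks suffer, by roughly 10 to 20 percentage points. With the draft's sequence, memory suffers but tracking often looks untouched, even when it is reported first and both tasks are calibrated. I could end up calling the interference one-way on weak evidence.

The specification needs these steps.

1. I'll calibrate each volunteer on each task alone. Speed comes first, within 2–20 degrees per second, followed by the number of colours, from 3 to 7, with the discs moving at that speed. Each task gets 50 widely spaced trials and 50 near threshold. I'll aim for 70% correct, which should become about 75% with practice.
2. A trial will open on grey with the colours and ten black discs visible together for about 1.2 seconds. White rings will mark five targets.
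3. The rings will vanish, and the memory discs will turn white and stay still through several seconds of tracking. Objects must remain at least 2.5 degrees apart.
4. When the motion stops, one tracking disc will be ringed just as the colours return. The ringed disc will be a target half the time, and one colour will be new half the time.
5. Only now will the app reveal which question to answer, and it will accept a single tap.
6. Single-task blocks will use identical displays. I need about 250 responses per person for each task at each load, single and dual.
7. I'll fit logistic regressions with task, load and their interaction, for individuals as well as the group, since averaging can conceal tracking costs. Each cost is logit(single accuracy) minus logit(dual accuracy), with logit(p) = ln[p/(1−p)].

Two costs would not prove a shared store, as the tasks might compete during encoding. I'll send this version on Friday and describe any mutual cost as general interference.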